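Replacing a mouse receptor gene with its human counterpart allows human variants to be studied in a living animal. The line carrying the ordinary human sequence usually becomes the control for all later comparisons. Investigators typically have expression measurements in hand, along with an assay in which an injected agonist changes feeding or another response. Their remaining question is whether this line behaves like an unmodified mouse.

Compare the genotypes at two doses of an agonist the host produces, one close to the minimum effective in wild-type littermates and another about fivefold greater. Locate that minimum with a pilot in three- to fivefold steps, and include a vehicle group.

The reason lies in saturation. If response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a k-fold loss of potency is clearest at √k times the wild-type ED50. For a ninefold loss, the equation gives 75% versus 25% of maximum at three times ED50. At fifty times that dose, it gives about 99% versus 94%, a gap easily lost in biological variation.

For α-MSH injected into the cerebral ventricles to test MC4R, reasonable starting amounts are 40 and 200 pmol, far below the customary nanomole range. They are provisional and should be checked locally, and other receptors require their own titration.

Analyze baseline-normalized responses for a genotype-by-dose interaction. Impairment restricted to the smaller dose signals reduced sensitivity, whereas maximal responses everywhere leave the question open until lower doses are tried.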